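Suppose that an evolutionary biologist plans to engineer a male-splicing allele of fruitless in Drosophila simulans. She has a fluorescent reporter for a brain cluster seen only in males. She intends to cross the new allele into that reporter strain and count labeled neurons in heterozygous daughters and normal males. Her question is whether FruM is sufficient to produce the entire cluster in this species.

1. Would a low count in the daughters show that FruM is insufficient?

No. In D. melanogaster, fru^M/+ females have an incomplete set of labeled male-specific Tk-GAL4 neurons, yet fru^M over the fru^4-40 deficiency gives the full set. The cause is unknown. This is established only for those adult brain cells, so she must check her own.

2. What should she compare?

She should obtain or make a comparable simulans deficiency and count females carrying her allele over it and over wild type separately. Controls are females without the allele and males that are wild type, deficiency heterozygotes, or allele over deficiency. All need the same labeling tools. Any insertion at fru belongs in the genotype, as limited evidence makes melanogaster fru^FLP a hypomorph.

3. How should the counts guide her?

If both female groups match males, ordinary heterozygotes suffice for cell number. If both fall short, she should call neither fully transformed and investigate labeling and doublesex, which remains female. If only ordinary heterozygotes fall short, she should use the allele over the deficiency.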